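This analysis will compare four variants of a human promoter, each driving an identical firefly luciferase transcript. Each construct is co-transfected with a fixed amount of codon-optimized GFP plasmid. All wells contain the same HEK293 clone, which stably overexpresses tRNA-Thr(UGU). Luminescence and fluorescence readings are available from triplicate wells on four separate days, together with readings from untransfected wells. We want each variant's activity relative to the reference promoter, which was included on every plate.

We will divide luciferase by GFP within each well, as is usual for a promoter comparison. This corrects for differences in delivery and cell number.

That ratio would mislead if tRNA supply differed between the conditions being compared. Raising tRNA-Thr(UGU) in HEK293 cells can increase optimized GFP even though it has almost no matching codons, so a tRNA titration calls for normalizing to total protein and analyzing GFP as an outcome. Here every well contains the same clone, and only the promoter changes. Any benefit the tRNA gives either protein is shared by variant and reference wells and cancels when they are compared.

The analysis will proceed as follows.

1. We will subtract the mean untransfected reading on each plate from the corresponding luminescence and fluorescence values, so that background does not distort weak signals.
2. We will confirm that readings lie within the instrument's linear range. Wells with GFP indistinguishable from background will be excluded as failed transfections, and their number will be reported.
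3. We will calculate R = luciferase/GFP for every remaining well and take the geometric mean of each construct's replicate wells.
4. We will calculate relative activity as R(variant)/R(reference), using the reference on the same plate to remove differences between runs.
5. We will average the log relative activities across the four days, treating each day as one independent replicate. Wells from the same day are technical replicates and will not count toward the sample size.
6. We will convert each mean and its 95% confidence interval back to a fold change and plot the daily values alongside it. Any significance tests will be adjusted for the four comparisons.

The results will be reported as relative promoter activities in this clone.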